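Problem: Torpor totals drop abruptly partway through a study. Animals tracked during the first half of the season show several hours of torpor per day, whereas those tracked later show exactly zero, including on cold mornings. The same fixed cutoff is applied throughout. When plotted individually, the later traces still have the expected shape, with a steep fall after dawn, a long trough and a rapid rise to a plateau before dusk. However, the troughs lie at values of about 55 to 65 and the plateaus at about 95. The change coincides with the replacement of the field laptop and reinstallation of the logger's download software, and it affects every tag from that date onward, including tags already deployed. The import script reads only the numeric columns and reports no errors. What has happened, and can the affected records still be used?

The reinstalled software is almost certainly exporting in Fahrenheit, and the records should be fully recoverable. Troughs of 55 to 65°F are about 13 to 18°C, and a plateau of 95°F is 35°C, which are ordinary values for torpid and warm animals. A Celsius cutoff of around 30 is never crossed by those numbers, so every day scores zero. The script missed the change because it ignores the headers, where the units would appear.

To confirm this, open an export from each side of the laptop change in a text editor and compare the headers, then check the software's unit setting. Better still, re-export an early raw file on the new laptop and compare it with the original export. A reading of 20 should now appear as 68. If it does not follow that conversion, check whether the reinstall lost the tag calibrations or changed the exported columns, and rebuild the temperatures from the raw readings.

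The cleanest repair is to set the software to Celsius and re-export the affected files. If only the exports survive, subtract 32 and divide by 1.8, keeping the originals untouched. Select files by download date, because readings collected before the replacement but downloaded afterwards will also be affected. Convert before applying any further calibration, and recalculate all derived measures, including bout duration, depth and degree-hours. Any ambient logger downloaded with the same software needs checking too.

Afterwards, plot an animal tracked across the changeover. Its plateaus should line up, and torpor should reappear on cold mornings. Check the timing against dawn and dusk as well, since a new laptop can bring a different time zone or date format and may reset the logger's clock.

Finally, have the import script read the units and stop on implausible values, such as skin temperatures above 45°C. There is no reason to discard the converted records or analyse them separately.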